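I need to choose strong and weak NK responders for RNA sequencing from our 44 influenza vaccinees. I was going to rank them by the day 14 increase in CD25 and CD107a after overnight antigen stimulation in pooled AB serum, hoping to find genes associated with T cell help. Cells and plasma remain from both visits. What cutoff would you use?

Remeasure before ranking. Your serum's influenza IgG sustains both markers, leaving tiny vaccine differences, and CD25 requires IgG and type I interferon but not detectably IL-2.

Run both visits in one serum lot, intact and protein G-depleted. Rank by the gain in background-subtracted IFN-γ within each medium and cytomegalovirus group, or your weak responders may simply be carriers.

Score antibody effects separately by vaccine type, comparing CD107a on baseline cells given pre- or post-vaccination plasma. Injection can increase it, but evidence across laboratories is inconsistent, so verify the direction before selecting anyone.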